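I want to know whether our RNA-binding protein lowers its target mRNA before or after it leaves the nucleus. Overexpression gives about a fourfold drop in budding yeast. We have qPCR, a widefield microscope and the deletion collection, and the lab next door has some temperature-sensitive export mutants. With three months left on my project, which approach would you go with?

I'd use single-molecule FISH, which works on a widefield microscope with a 60x or 100x high-NA oil objective and a good camera. Order the probes now, ideally 30 to 48 labelled oligos. Compare overexpression with empty vector, using DAPI to mark nuclei and a target deletion, if viable, for background. Take z-stacks and count at least 100 cells in each of three cultures.

Fewer cytoplasmic spots with unchanged nuclear signal points to loss after export. A drop in both suggests transcription or nuclear decay, while nuclear accumulation suggests retention. Nuclear counts will be low, so pilot this early.

While the probes ship, put both plasmids into wild type and the xrn1, ski2, ccr4, upf1 and rrp6 deletions, and run qPCR normalised to SCR1. Compare the fold repression within each strain. Losing it in xrn1, ski2 or upf1 supports cytoplasmic decay, and losing it in rrp6 supports nuclear decay. Redundancy makes negative results weak, and the strains need checking by PCR. If the target has an intron, measure pre-mRNA too.

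I'd save the export mutants for confirmation, because heat and the block can both lower the target enough to hide your effect. If FISH isn't working by week six, rely on the deletions plus a 15 to 30 minute mex67-5 shift, with wild type alongside. Should the block alone deplete your target, mex67-5 rrp6Δ may protect it from nuclear decay. That doesn't always work, so check that the empty-vector level recovers.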